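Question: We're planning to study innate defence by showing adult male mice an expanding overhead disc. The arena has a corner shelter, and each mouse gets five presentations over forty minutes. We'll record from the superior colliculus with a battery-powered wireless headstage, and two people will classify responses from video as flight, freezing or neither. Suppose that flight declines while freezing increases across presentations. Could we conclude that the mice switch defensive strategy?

Best answer: One of your categories is defined by an absence of movement, and your subjects have something to carry all session. Wherever equipment gives an animal its own reason to stop, an ordinary pause can be credited to the stimulus.

In fear conditioning, even adult males can prop a wireless headstage on the floor or wall, nose down or head to one side, probably because of its mass. Resting and freezing then look so alike that freezing may be impossible to score. That rests on little evidence, and it's only a suspicion for your assay. But a mouse that has stopped caring about the disc and is resting its head could be marked as freezing, so you would report habituation as a change of strategy. Your two scorers could agree perfectly on that mistake, and excluding propped bouts would discard true freezing too.

Check before running the cohort. Film mice accustomed to the arena and hardware for forty minutes with no discs, both with and without the device, using a side view. Compare locomotion, immobility and propping, including late in the session. If the device causes propping or lifts immobility beyond its day-to-day range, lighten it and repeat until posture is normal. If you can't get there, don't report freezing from the recorded mice. Align their neural data to disc onset, and test for the switch in a separate cohort without headstages.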